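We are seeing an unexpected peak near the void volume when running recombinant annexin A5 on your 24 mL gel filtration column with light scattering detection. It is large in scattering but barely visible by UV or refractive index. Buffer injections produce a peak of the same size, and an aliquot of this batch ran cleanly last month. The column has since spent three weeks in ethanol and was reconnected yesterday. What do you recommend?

This is almost certainly particles shed by the column after storage and reconnection. A peak of the same size in buffer injections rules out your annexin as the source, and traces of large particles scatter strongly while barely registering by UV or refractive index. The pressure pulse at each injection shakes more loose.

Disconnect the detectors and flush the column to waste with two column volumes (about 50 mL) of filtered, degassed water at 0.2 to 0.3 mL/min, then two of running buffer. Reconnect and equilibrate overnight at your run flow rate, staying within the pressure limit. Ramp the flow gradually and leave it running between samples, since stops and starts renew the shedding. Use buffer filtered to 0.1 µm, and replace the inline filter membrane if one is fitted.

Then run three buffer blanks. A shrinking peak means it just needs more flushing. If it stays constant, switch the valve with a thoroughly flushed loop and no injection. A clean trace implicates the syringe or blank, while a peak points to the valve or column. In that case, clean the injector and follow the column's cleaning procedure with the detectors disconnected, and send us the traces if it persists.

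Annexin A5, at 36 kDa, elutes well after the void, so existing runs are usable if scattering returns to baseline before its peak.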